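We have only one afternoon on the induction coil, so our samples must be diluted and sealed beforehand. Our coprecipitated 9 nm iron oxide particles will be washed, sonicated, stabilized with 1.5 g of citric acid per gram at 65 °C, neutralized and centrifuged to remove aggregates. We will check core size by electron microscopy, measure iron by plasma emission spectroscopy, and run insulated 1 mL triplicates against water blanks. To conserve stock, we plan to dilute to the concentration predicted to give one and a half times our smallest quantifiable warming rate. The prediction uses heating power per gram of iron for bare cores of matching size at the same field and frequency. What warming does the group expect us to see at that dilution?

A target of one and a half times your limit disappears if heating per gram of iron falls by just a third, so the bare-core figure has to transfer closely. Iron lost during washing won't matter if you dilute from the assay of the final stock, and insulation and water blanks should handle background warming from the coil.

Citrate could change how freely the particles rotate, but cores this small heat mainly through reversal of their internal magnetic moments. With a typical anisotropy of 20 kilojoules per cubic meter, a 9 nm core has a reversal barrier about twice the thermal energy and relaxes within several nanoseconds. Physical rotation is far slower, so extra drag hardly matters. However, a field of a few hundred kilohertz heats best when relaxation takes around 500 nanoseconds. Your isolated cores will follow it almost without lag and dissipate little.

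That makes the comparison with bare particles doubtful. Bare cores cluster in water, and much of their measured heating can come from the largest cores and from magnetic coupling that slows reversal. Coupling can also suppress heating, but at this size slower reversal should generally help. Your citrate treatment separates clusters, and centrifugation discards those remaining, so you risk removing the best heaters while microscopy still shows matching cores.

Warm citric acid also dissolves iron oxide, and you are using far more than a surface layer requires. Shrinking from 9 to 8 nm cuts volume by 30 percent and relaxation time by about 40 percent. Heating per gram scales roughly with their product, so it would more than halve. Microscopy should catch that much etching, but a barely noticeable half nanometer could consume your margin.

Where does the etched iron go? You wash before adding the acid, and the later spin removes only aggregates, so soluble iron citrate and tiny fragments stay in your stock. Plasma emission counts them along with intact cores, although they produce almost no heat. Diluting by that assay would leave each vial short of magnetic material, even if the surviving cores matched your reference perfectly.

The chemistry gives the direction of this error, but its size had to be measured, and the experimental evidence so far is limited. Treatment this warm and concentrated often leaves about half the iron in forms that barely heat, with considerable variation between batches. Half of your predicted rate is only three quarters of your quantification limit.

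I would expect much less warming than predicted, probably too little to quantify, although I cannot give an exact figure for your batch. Skip the planned dilution and seal the triplicates as concentrated as your stock allows. Keep an aliquot for magnetometry, so that you can express the heating per gram of magnetic oxide.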